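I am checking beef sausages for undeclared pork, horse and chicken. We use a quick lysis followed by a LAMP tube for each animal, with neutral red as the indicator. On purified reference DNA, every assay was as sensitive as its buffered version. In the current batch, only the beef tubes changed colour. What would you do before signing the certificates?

Your sensitivity figures come from purified DNA, but your tubes contain sausage lysate. There, an individual primer set may amplify too weakly to shift a pH dye, even while plentiful beef DNA changes it readily.

Confirm this batch's negatives by qPCR before signing. Then blend each meat into all-beef sausage at tenfold levels spanning your reporting threshold, and lyse replicates normally. Compare colour, gels of those same tubes, and qPCR. A ladder without a colour change exposes missed product. Keep confirming negatives for any animal whose colour limit is worse.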